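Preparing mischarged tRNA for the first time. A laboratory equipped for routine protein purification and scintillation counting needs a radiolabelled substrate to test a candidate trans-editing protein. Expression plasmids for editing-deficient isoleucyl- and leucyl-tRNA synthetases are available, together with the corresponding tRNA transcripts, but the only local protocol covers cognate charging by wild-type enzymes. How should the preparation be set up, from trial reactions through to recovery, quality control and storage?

Adapt your cognate protocol using more enzyme and a labelled noncognate amino acid. Start with valine and editing-deficient IleRS, or use LeuRS with isoleucine if tRNA-Leu better suits your candidate.

Refold the transcript by heating to 80 °C for two minutes and cooling slowly, adding magnesium at about 60 °C. Try 20 µL reactions containing 50 mM HEPES pH 7.5, 20 mM KCl, 10 mM magnesium chloride, 4 mM ATP, 1 mM DTT, pyrophosphatase, 5 to 10 µM tRNA, 1 to 2 µM enzyme and 20 to 100 µM tritiated amino acid. Follow acid-precipitable counts for 45 minutes at 37 °C, with no-tRNA and cognate controls. Changing the conserved editing-site aspartate of IleRS to alanine can also slow charging, so allow more time or enzyme if counts are still rising. If only mischarging is poor, raise amino acid and enzyme. If both stay poor, try cell-expressed tRNA, since unmodified E. coli tRNA-Ile charges badly.

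Scale up and stop at the plateau with 0.3 M sodium acetate pH 5. Extract with acidic phenol/chloroform, ethanol precipitate and desalt, keeping everything cold and acidic to protect the ester.

Calculate charging from precipitable counts and A260, after removing ATP. Around 20 to 30% is usable. Mild alkali should release nearly all counts.

Store single-use aliquots at −80 °C in 10 mM sodium acetate pH 5. Assay your candidate alongside buffer alone for spontaneous hydrolysis, wild-type synthetase as a positive control and correctly charged tRNA for specificity.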